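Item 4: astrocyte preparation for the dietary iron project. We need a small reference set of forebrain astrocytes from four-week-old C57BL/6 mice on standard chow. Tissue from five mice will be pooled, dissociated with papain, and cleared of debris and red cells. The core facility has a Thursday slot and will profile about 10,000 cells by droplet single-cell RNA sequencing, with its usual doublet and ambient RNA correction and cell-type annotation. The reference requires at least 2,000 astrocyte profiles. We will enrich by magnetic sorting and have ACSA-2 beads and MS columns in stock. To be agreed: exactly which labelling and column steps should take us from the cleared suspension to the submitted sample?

The requirement sets the purity needed. Two thousand astrocytes among about 10,000 profiles is 20%, and even if quality filtering removed a third of the profiles, about 30% would suffice. A single positive selection with ACSA-2 should comfortably exceed that. A second column would raise purity, but at the cost of further handling and loss of fragile cells, for a gain this reference does not need.

The first possible failure is loss of the surface target during digestion. ACSA-2 recognises ATP1B2, which remains detectable after ordinary papain dissociation and is well expressed by forebrain astrocytes at four weeks. The enzyme and the age therefore give no reason to change the labelling. Myelin and dead material could block the column or bind beads, but debris removal has already been specified.

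Unwanted cells are the next consideration. Microglia can capture antibody through Fc receptors, which the normal blocking step addresses. Some oligodendrocyte-lineage, ependymal and vascular cells will still come through. They would matter in a bulk measurement, but here each cell is annotated separately, and the core already corrects for doublets and ambient RNA. Contaminants mainly cost sequencing capacity, of which there is plenty.

An MS column holds about ten million labelled cells, well above the likely astrocyte recovery from five forebrains, while the submission needs only tens of thousands. Neither capacity nor yield is limiting. Buffer without EDTA suits both the separation and the subsequent reverse transcription.

Use one MS column and cold PBS with 0.5% BSA. Per ten million cells or fewer, combine 80 µl suspension with 10 µl FcR block for ten minutes at 4°C, then add 10 µl ACSA-2 beads for fifteen. Wash, resuspend in 500 µl, load the rinsed column and wash three times with 500 µl. Elute off the magnet in 1 ml, count and submit at the core's concentration. This will very probably meet the target.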